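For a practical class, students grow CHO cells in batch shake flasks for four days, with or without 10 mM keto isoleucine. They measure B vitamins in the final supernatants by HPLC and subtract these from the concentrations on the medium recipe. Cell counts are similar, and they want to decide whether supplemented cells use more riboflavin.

**Why might their subtraction mislead?** Keto isoleucine can deplete riboflavin before inoculation, possibly by more than half, and subtracting from the recipe counts that as consumption. This estimate is tentative and cannot serve as a correction.

**What should they do instead?** They should quantify riboflavin in each finished medium by standard addition and incubate matching cell-free flasks. Consumption is approximately the measured starting concentration minus the final concentration, less the cell-free decline.

**Would unchanged thiamine show that the media were equivalent?** It would not. Thiamine can form adducts yet barely decline while riboflavin falls.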